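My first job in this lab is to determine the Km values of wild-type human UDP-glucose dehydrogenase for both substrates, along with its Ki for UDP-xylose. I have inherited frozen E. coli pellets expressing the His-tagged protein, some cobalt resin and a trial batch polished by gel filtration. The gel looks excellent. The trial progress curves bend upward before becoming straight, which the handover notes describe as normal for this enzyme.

I should not use that batch. Most subunits made in E. coli carry UDP-4-keto-xylose, a UDP-xylose mimic that stays bound through salt washes, dialysis and gel filtration. It causes the lag, roughly doubles the apparent UDP-glucose Km and can raise the NAD+ value tenfold or more. A gel cannot reveal it.

I will load fresh lysate and take each wash to baseline, using 50 mM Na/K phosphate, pH 7.8, as my phosphate buffer.

1. I will wash with phosphate containing 300 mM NaCl and 5 mM imidazole, then phosphate with 1 M NaCl, then phosphate with 10% glycerol.
2. The essential wash is **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, continued until the 260 nm peak is over. I will start by making 20 column volumes, with no glycerol, which would bind borate and lower the pH.
3. I will elute with 300 mM imidazole in phosphate and dialyze.
4. I will scan imidazole-free protein at about 7 mg/mL, boil that aliquot for one minute, cool it, spin it and scan the supernatant. At 1 cm, nucleotide (M) is supernatant A262/9,820, and subunits (M) are (original A280 − supernatant A280)/50,600. Unless their ratio approaches zero, I need more borate washing.
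5. I will follow 340 nm by stopped flow with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. The lag should be absent, and five minutes of preincubation with 1 µM UDP-xylose should bring it back.
6. I will then measure both saturation curves, allowing for mild negative cooperativity with NAD+.
7. For Ki, I will take steady-state rates after the lag and before 10% substrate depletion. I will globally fit at least three UDP-glucose curves to the Hill equation with apparent Km = Km(1 + [I]/Ki), giving each its own Hill coefficient. I expect roughly 0.4 µM.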